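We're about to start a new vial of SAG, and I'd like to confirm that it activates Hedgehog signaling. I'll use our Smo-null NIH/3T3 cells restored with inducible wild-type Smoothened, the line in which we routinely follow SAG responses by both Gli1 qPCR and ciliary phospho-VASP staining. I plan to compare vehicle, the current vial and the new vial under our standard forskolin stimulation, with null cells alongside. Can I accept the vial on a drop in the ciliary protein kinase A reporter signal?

The receptor here is wild-type Smoothened, responding to its usual agonist in your usual cells. In that setting, reporter suppression and Gli1 induction go together, so you can read the drop as activation.

Trouble arises when the reading is extended to mutants. W622A/R632A/R633A lowers the signal without inducing Gli1. Results on that differ between labs, so anyone testing mutants should check both readouts in their own cells. Your comparison changes only the vial, and your routine qPCR already covers this line.

Go ahead with the imaging. Use 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes, or your established forskolin dose if that differs. Outline cilia using the reporter's GFP, subtract the surrounding background from each channel, and divide phospho-VASP by GFP. The current vial should bring the restored cells below both vehicle-treated and null cells. If it doesn't, sort out the assay before judging the new stock.

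If the new vial lowers the ratio as the current one does, accept it.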